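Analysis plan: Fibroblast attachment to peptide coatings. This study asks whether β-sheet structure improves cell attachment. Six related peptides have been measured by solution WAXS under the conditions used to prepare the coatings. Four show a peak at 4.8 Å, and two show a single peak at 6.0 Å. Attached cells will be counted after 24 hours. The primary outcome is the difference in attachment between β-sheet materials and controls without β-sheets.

Structural groups will be verified before counts are compared. The two 6.0 Å peptides will not automatically become controls, because β-sheet fibrils can lack the 4.8 Å reflection. Their peak may represent sheet stacking below the typical 8–12 Å, although this is unproven. Matched, trifluoroacetate-free samples in D₂O will undergo infrared spectroscopy, alongside cryo-electron microscopy. Peptides with fibrils and a strong, narrow band near 1620 cm⁻¹ will join the β-sheet group. Controls must lack that band. If all six contain sheets, the comparison concerns packing, and new controls will be required.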